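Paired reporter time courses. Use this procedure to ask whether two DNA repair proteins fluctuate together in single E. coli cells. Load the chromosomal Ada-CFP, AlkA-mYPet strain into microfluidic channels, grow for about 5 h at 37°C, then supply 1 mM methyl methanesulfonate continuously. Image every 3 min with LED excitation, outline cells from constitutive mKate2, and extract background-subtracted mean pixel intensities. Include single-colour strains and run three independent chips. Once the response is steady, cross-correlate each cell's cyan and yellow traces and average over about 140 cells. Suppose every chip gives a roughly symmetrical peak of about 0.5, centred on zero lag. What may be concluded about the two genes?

By the time you analyse it, each cell has adapted to the channel and is living with continuous methylation damage. Ada is irreversibly methylated as it repairs DNA, activates both ada and alkA, and is diluted by growth and replaced. Fluctuations in active Ada should therefore reach both promoters together. Restricting the analysis to the steady response avoids the trivial correlation from both signals rising at induction.

The cell also experiences changes in growth, medium, focus and illumination that could move both colours. To explain a peak of 0.5, these would need to supply roughly half the variance in each trace. That is unlikely for stable LEDs and continuous flow across three chips, and mean intensity removes most of the cell-size effect. Growth is the more credible contributor because both proteins share dilution, although feedback-driven Ada fluctuations should be substantial. Your existing images can size this: correlate each trace with mKate2 and see how much of the peak survives adjustment for it and for elongation rate. Imaging disturbances would also correlate different cells in the same field.

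Each new protein must also mature before you see it. This blurs timing over minutes, so zero lag cannot exclude a short delay.

You may conclude that Ada and AlkA levels fluctuate together moderately in single cells, with no resolvable lead by either. That fits shared control by activated Ada, which is the likeliest explanation, and I would expect the peak to largely survive the mKate2 check. The correlation alone does not establish the direction of regulation.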